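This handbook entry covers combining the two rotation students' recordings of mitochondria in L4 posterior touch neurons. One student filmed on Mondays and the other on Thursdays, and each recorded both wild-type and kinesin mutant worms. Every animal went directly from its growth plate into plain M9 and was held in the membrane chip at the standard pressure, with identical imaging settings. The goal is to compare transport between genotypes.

1. Read the mounting record, because levamisole can roughly double the moving fraction and lower anterograde speed, distorting comparisons between treated and untreated worms. These animals all had plain M9 and the same restraint, so that concern does not apply.
2. Combine the recordings as usual, since both students covered both genotypes in the same way. No drug calibration is needed.
3. Calculate moving over total mitochondria for each worm, because animals are the independent units.
4. Compare genotypes on fraction and directional speed separately, since these can change independently.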